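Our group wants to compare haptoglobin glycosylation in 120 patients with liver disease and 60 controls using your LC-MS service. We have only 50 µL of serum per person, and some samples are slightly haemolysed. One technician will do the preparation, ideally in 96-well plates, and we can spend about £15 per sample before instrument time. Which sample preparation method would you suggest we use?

I would use plate-based anti-haptoglobin capture followed by digestion for glycopeptide LC-MS. This gives site-specific results and distinguishes haptoglobin from contaminating glycoproteins. Coupling the beads yourselves should make £15 feasible, but price the antibody first.

- Dilute 10 µL of serum in PBS and mix for an hour with about 20 µL of polyclonal antibody resin in a filter plate. A polyclonal reduces the risk of glycoform or phenotype bias.
- Wash with PBS and then water, elute with 100 mM formic acid, and dry.
- Redissolve in 50 mM ammonium bicarbonate, reduce with 5 mM DTT, alkylate with 15 mM iodoacetamide, and digest with trypsin plus Glu-C, which separates the neighbouring Asn207 and Asn211 sites.
- Enrich by HILIC if the glycopeptide signals are weak.
- Randomise patients and controls across three plates, each with blanks and four pooled serum replicates.

Slight haemolysis is usually manageable, but record its degree and avoid haemoglobin affinity capture, because free haemoglobin competes with the resin. Pilot about a dozen samples first, including a pool with and without added haemolysate. Include advanced disease too, where low haptoglobin may require 20 µL of serum. Check that the pilot recovers nearly all the haptoglobin from both groups, since that leaves little room for the antibody to select particular glycoforms.

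If capture proves too expensive, digest 2 to 5 µL of whole serum and use HILIC with targeted MS, accepting poorer coverage of minor glycoforms. Please confirm the final solvent and plate format with us before starting.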